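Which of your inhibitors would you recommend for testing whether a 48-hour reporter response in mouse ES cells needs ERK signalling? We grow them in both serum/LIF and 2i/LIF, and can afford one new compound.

I'd choose PD0325901, the MEK1/2 inhibitor in standard 2i. It is potent, selective and suitable for 48 hours of treatment. If you already stock it separately, spend the money on a chemically distinct confirmation compound, such as the ERK1/2 inhibitor SCH772984. If your 2i comes premixed, buy PD0325901 and use a base medium without it.

Your 2i cells already receive PD0325901, so the two conditions need different designs.

1. Make serum/LIF your main test. Compare vehicle with 0.1, 0.3 and 1 µM PD0325901, each with and without your reporter stimulus. Pretreat for an hour, match DMSO at 0.1% or less, and replace medium and drug at 24 hours.

2. For 2i/LIF, wash the cells and compare CHIR/LIF with and without 1 µM PD0325901. A response that survives in full 2i may still need ERK, because CHIR can bring phospho-ERK back from about 8 hours after feeding. Not every lab sees this rebound, so check it in your cells.

3. Blot for phospho-ERK and total ERK in both media at about 1, 12, 24 and 48 hours, collecting before feeding to catch any rebound. An unchanged reporter is only informative if inhibition held.

4. Normalise the reporter to viable cell number, or use flow cytometry on live cells, across three independent experiments. A constitutive reporter helps expose general effects on expression.

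5. Include an early reading, around 6 hours if the response allows. Two days of MEK inhibition raises Nanog and shifts serum cultures towards the naive state, so a late effect could be indirect.

If you use SCH772984, titrate from about 0.1 to 1 µM and check phospho-RSK or Dusp6 mRNA, since phospho-ERK is an unreliable guide with ERK inhibitors. Trametinib at around 10 to 100 nM is the better purchase if rebound proves to be your main problem. I'd skip U0126 and PD98059, which are weaker and have more off-target effects.

Store 10 mM PD0325901 in DMSO as small aliquots at −20 °C, and plate sparsely enough that the controls are still subconfluent at 48 hours.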